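Dear student,

Seeing a moderate defect in mice that lack one domain of a transcription factor, you might decide that the domain is moderately important. But the shortened protein can be unusually abundant, possibly because it no longer represses its own gene, and bringing its level nearer normal can worsen the defect. In general, many feeble molecules may do the work of a few good ones.

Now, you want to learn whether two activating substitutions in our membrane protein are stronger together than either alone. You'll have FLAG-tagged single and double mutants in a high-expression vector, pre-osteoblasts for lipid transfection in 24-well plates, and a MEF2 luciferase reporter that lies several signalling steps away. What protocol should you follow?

Your design reads strength per molecule from the output of a great many molecules, and that is when numbers can compensate for weakness. Your single mutants correspond to the shortened factor, with the vector providing the surplus. If they catch the double mutant, you'll wrongly decide that the second substitution adds nothing. In contrast to the mice, this can happen with perfectly matched protein levels.

In our cells, a day's expression can conceal about a threefold difference despite the indirect route, probably because the response tops out. Begin with 100 ng of each construct and 100 ng of reporter per well, and collect about 9 hours after transfection. The best window is uncertain, so add a 24-hour plate with doses doubling from 6 ng, keeping total DNA equal. Compare the mutants where all exceed the neutral control and have room to rise, and confirm equal FLAG signals under those same conditions.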